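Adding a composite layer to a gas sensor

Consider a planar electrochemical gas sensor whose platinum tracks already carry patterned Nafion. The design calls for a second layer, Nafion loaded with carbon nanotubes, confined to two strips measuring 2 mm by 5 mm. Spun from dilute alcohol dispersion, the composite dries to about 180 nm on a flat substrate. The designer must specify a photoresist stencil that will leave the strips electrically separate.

A quick specification of 2 µm resist would size the stencil for the dried composite and overlook the liquid that delivers it. The relevant estimate is

wet thickness ≈ dry thickness / solids volume fraction.

At 0.3% by volume, this gives 60 µm. Low walls plausibly remain flooded until a connected skin forms, which can tear or take the strips with it. The preferred starting height is therefore 15–20 µm, about a hundred times the dry layer, since deep wells help isolate each deposit during evaporation.

Form the stencil in AZ 4620. Apply the nanotube-loaded dispersion, based on one part 5% Nafion to five parts isopropanol, at 750–1000 rpm for 3–10 seconds. Follow with 20 minutes of convection heating at 120 °C, then lift off under conditions established on a spare piece. Inspect that piece for thickness, rims, lost strips and bridges. Bridging calls first for less material.

The minimum workable wall height is unknown, as support comes from a single laboratory's practice. Submillimetre features need their own checks.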